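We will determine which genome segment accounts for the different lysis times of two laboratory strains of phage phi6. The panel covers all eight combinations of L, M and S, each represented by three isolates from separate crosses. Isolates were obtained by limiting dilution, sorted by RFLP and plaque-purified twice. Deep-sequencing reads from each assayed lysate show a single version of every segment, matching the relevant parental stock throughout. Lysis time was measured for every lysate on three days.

The natural first move is to group the isolates by the parental origin of each segment and compare lysis times, and that is the right analysis here. It becomes unreliable when genotypes rest on dilution cloning and digests alone, which can leave a second parental version or additional mutations unnoticed. These lysates came from purified plaques, and their own reads show neither problem. We will use the genotypes as recorded.

1. We will check that the parental combinations lysed in their usual order each day and that uninfected controls kept growing. Runs that fail these controls will be excluded and reported.

2. We will average the daily measurements for each isolate, adjusting for day if any runs are missing. The isolate will be the unit of replication, because repeated assays of one lysate measure only assay variation.

3. We will plot the isolate means for all eight genotypes, showing each point so that agreement between crosses is visible.

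4. We will fit a linear model with the origins of L, M and S and their interactions. In this balanced design, a segment's main effect is the mean of the isolates carrying one parent's version minus the mean of those carrying the other's. Each effect will be given in minutes with a 95% confidence interval.

5. We will inspect the residuals and use log times if the spread increases with the mean.

6. We will compare reciprocal exchanges. A segment that controls timing should delay lysis when moved from the slower strain into the faster one, and advance it when moved the other way.

7. We will attribute the difference to one segment if its effect is consistent across backgrounds and accounts for most of the parental gap. If several segments or their interactions contribute, we will report each contribution.

The conclusion will apply to these two strains on the host and medium used.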